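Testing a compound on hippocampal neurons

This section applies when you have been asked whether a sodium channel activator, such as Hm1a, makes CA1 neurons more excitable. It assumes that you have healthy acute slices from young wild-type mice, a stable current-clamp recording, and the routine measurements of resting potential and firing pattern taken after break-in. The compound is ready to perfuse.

1. Keep the cell near −60 mV without blockers and stimulate the Schaffer collaterals, because firing rates during long somatic steps can conceal a response.
2. Tune the shock until about half of ten trials at 1 Hz produce spikes, since small voltage changes matter most there.
3. Perfuse the compound and repeat without touching the dial, because retuning would cancel the effect you are measuring.
4. Compare spike probabilities across cells of each type. Hm1a should raise them in pyramidal cells as well as oriens interneurons, since intact inhibition does not prevent the increase.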